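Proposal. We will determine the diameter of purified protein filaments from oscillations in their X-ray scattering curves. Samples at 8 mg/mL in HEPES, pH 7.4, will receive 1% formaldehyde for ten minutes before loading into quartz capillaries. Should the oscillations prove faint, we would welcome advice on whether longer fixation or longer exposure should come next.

Review. You would only ever see these filaments after chemical treatment, which can displace material before securing it. In some mouse brains, amyloid plaques look diffuse with one fixative and solid with another, possibly because weak fixation lets processing disturb them. Your faint oscillations could likewise be manufactured, then mistaken for naturally variable diameters.

Neither extension would repair that. At 1%, formaldehyde can disrupt purified assemblies and aggregate them within ten minutes. Please substitute fresh BS³, which at 1-10 mM barely alters scattering for up to an hour. Begin with 1 mM for 30 minutes, quenching with 20-50 mM Tris, pH 8. If formaldehyde is essential, use 0.1% for at most 20 minutes. Include untreated filaments, and reject conditions that smear their oscillations or raise low-angle intensity.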